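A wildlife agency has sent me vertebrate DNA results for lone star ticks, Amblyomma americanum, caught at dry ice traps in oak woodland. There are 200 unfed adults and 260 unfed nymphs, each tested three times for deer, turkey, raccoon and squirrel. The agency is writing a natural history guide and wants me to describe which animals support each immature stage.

An unfed adult of a three-host tick has had two meals, and DNA from either may remain in its midgut cells. In Ixodes ricinus, the larval meal can persist through two molts and show up about as often as the nymphal one, sometimes alone. So I cannot assume that a turkey-only adult fed on turkey as a nymph.

I will describe larval hosts from the trapped nymphs, which have had just one meal. Adult results go under "larval or nymphal meal, stage unresolved." Turkey and deer together may be two true meals, so both stay if controls are clean and cross-reactions are ruled out. Within each stage, I will count each host once per tick and divide its detections by all host detections, giving shares of detected meals. For nymphal hosts, the guide needs records of nymphs taken off animals.

The evidence is sparse, inconsistent between labs, and may not transfer to this species. I can check by assaying adults reared on a different blood source at each stage.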